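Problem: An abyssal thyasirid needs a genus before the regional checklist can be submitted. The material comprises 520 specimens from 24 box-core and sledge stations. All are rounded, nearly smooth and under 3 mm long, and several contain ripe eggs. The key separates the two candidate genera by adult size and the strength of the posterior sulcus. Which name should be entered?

Remedy: Keep the genus provisional, because both key characters can change after maturity. Sledges skim and cores cover little ground, so every station could miss larger animals that are deeply buried, rare or patchy. Search mud-filled trawl catches from the region, including lots filed under other names. Match any larger shells by prodissoconch or DNA, then key those. If deep, bulky samples also stop at 3 mm, the small-bodied genus gains support. Without such samples, annotate the entry: "Genus provisional; larger individuals are possible, and full-grown size and form are unconfirmed."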